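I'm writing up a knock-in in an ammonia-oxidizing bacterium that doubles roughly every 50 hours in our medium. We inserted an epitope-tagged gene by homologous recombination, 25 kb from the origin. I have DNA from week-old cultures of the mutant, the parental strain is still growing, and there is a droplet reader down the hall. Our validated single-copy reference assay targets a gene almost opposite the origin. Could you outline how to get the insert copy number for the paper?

A quick run with that reference could report about one and a half copies for a perfectly good single insertion. Chromosomes caught partway through replication contain extra origin-side DNA. A 50-hour doubling time does not exclude this, because replication may take much of that time, and week-old cultures may still be replicating.

1. Design a reference in a single-copy gene within 10 kb of the insert, beyond the homology arms and not on the vector.
2. Run it together with the insert assay. Convert each channel using λ = −ln(negative droplets/total droplets), and publish λ_insert/λ_neighbor.
3. Harvest replicate parental cultures at the matching stage. Measure the native insertion site against the neighbor to define your single-copy range, tentatively 1.0–1.2.
4. Measure neighbor/old reference in both strains. The bias is poorly documented across species, so measure yours instead of calculating it from published fork speeds. Correct any insert/old reference ratio by dividing by this value from the same extract.
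5. Confirm the locus by sequencing. If insert/neighbor repeatedly exceeds your range, look for backbone or additional insertions.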